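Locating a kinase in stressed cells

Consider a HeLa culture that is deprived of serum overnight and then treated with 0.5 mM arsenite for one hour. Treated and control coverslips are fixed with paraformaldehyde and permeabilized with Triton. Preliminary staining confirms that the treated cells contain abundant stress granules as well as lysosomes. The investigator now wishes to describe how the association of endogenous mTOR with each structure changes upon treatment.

The essential decision is to select an mTOR antibody for each compartment. Cell Signaling clone 7C10 displays the lysosomal population, and Santa Cruz sc-1549-R displays the population in granules. Used alone, the former can imply that mTOR never reaches granules, and the latter that it has abandoned lysosomes. Even a reagent that passes knockdown validation can mislead in this way, because an undetected population has no signal to lose.

Begin with two identically handled coverslips per condition, as the shared rabbit host prevents ordinary double labeling. Incubate the first with 7C10 and anti-LAMP1, and the second with sc-1549-R and anti-G3BP1 or anti-TIAR. Include both compartment markers wherever host species permit. When sc-1549-R is unobtainable, find a replacement by testing antibodies to different mTOR epitopes on arsenite-treated cells.

Next, label another pair for Raptor, the subunit specific to mTORC1. Arsenite sends Raptor into granules and removes it from lysosomes, where 7C10 staining nevertheless persists. Lysosomal mTOR is thus insufficient evidence of the intact complex.

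For each antibody, calculate enrichment as mean intensity within the marker mask divided by mean intensity in nearby cytoplasm. Compare this value between treatments. Intensities from different antibodies share no common scale and cannot apportion total mTOR.

In a successful preparation, mTOR-positive lysosomes gather beside the nucleus in most stressed cells but only a minority of controls. Granules lie outside these clusters, and markers must decide the identity of any bright focus. Raptor-positive granules lacking mTOR signal should cast suspicion on the antibody. Finally, verify both stains by mTOR knockdown, with particular attention to granules. Depletion of RagA and RagB should also disperse the lysosomal signal.

The antibodies' preferences are known only qualitatively. They may reflect epitope accessibility, but this is untested, and cross-reactivity has not been eliminated. Other cells, stresses and fixatives require these checks afresh.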